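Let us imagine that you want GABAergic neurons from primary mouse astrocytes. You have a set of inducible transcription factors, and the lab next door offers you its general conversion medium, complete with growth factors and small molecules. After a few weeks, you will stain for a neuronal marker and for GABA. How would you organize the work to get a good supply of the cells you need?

Treat the medium as something to test, because it can produce plenty of neurons and few of your subtype. We know this from human stem-cell-derived glial progenitors given Ascl1, Lmx1a and Nurr1 with REST knockdown. There, trading NDiff227 and its cocktail for cocktail-free B27/Neurobasal multiplies the tyrosine-hydroxylase-positive fraction about tenfold or more, while neuron numbers hardly move. Both changes contribute.

Should you simply discard the small molecules, then? No. Adult fibroblasts, on their own dopaminergic protocol, lose much of their neuron yield without them. For mouse astrocytes and a GABAergic target, a poorly matched medium is a risk to check, and either direction is possible.

So transduce one batch and divide it four ways. Put some in the borrowed medium. Put the rest in B27/Neurobasal without vitamin A, with the full cocktail, with everything except CHIR99021, or with no cocktail. Hold doxycycline and growth factors constant. On the same day, count total neurons and GABA-positive neurons in each well, since a high percentage of very few neurons is little use. Scale up whichever condition supplies the most GABA-positive neurons per well.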